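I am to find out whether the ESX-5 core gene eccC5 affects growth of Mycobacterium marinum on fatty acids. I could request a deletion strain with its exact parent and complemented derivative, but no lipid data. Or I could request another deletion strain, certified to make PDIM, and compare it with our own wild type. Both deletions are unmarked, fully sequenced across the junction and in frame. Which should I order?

The usual worry would be polarity on downstream genes, but unmarked, in-frame deletions make that unlikely.

What bothers me is that either strain has been grown up without a normally indispensable function. Whenever an alteration is that expensive, the cells that come through tend to have found a way around it. I remember that yeast given a CRISPR plasmid with a duplicated promoter form big, poorly edited colonies, probably because those cells have recombined away the costly machinery.

For ESX-5, the known way around is an outer membrane that leaks. Either mutant could therefore feed unusually easily, and I might miss a real defect or blame eccC5 for a trait of the background. The certificate rules out just one route, because leaky mutants can still make PDIM.

I'll order the set of three and test permeability directly. I'll dilute cultures at an OD600 of 1.0 tenfold into 0.5% agar, overlay 10 ml per 7H10 plate, and add a disc with 200 µg ampicillin and 25 µg clavulanic acid. Once the triplicate lawns are continuous, I'll compare inhibition areas. If the complemented strain secretes PE_PGRS proteins again yet stays as hypersensitive as the mutant, I'll record a secondary defect and limit my growth conclusions to that background.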